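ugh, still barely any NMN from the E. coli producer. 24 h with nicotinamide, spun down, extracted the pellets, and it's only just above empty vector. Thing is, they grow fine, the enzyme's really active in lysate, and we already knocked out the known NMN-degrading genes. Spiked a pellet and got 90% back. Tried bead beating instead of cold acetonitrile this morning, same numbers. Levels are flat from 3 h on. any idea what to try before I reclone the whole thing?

Check the medium before you reclone. You've only measured pellets, and NMN can end up outside E. coli, which would fit a low, flat intracellular level. Your spike and bead beating already argue against an extraction problem.

Run any saved supernatant, or sample producer and empty vector at 0, 3, 8 and 24 h. Filter, dilute about tenfold and include a spiked medium control. Compare total amounts per culture, and measure nicotinamide, nicotinamide riboside and nicotinic acid too.

If NMN isn't there either, those results tell you where to go:

- If nicotinamide is barely used, suspect PRPP supply, since your lysate assay presumably provides it. Feed 0.5 to 1% glucose in buffered medium, then try coexpressing prs, ideally a feedback-resistant version. If that fails, add the importer NiaP.
- If nicotinic acid builds up, PncA is taking your substrate. Delete pncA if it wasn't among your knockouts.
- If the riboside builds up, residual phosphatases are attacking NMN, while high NAD in the pellet suggests onward conversion. Exporting NMN with Bacillus mycoides PnuC can help with both.

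All those additions can go on a second, compatible plasmid, so you can keep your current construct.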